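An inducible gene is meant to let you compare the same cells with and without a product. Give plant cells a switchable gene for making auxin, add inducer, and look for extra growth. Unfortunately, the uninduced gene can make enough hormone to promote growth already, and your comparison conceals the benefit.

Electrophysiologists meet this with a chloride channel that has two gates. They use a mutation to hold the slow gate open, and attribute the closures to the fast one. But the slow gate still shuts frequently, so the fast gate appears less open than it is. Both experiments rely on something having stopped when it has only been restrained.

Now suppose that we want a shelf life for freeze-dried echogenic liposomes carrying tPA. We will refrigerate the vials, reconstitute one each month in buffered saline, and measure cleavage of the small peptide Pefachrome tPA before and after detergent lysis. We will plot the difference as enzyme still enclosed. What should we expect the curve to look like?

You probably picture a high starting point and a slow decline. But our intact sample is the uninduced culture over again, and we are trusting the membrane as others trusted the mutation. As it happens, enclosed tPA in these liposomes can cleave small substrates. The curve could begin near zero and stay there, and we would conclude that the product never held its cargo.

Not every lab finds so small a gain, so check yours, allowing for the detergent's effect on free tPA. Then bring in something that the liposomes do exclude, the protein inhibitor PAI-1. Add a two- to fourfold molar excess for five minutes. Does continuing colour mean that the inhibitor failed? Lyse another portion with 0.5% Triton before adding it. If the activity now collapses, what survived was shielded enzyme, the very thing we wanted. Where lysis alone adds little, divide that surviving rate by the uninhibited intact rate, and plot this fraction each month.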